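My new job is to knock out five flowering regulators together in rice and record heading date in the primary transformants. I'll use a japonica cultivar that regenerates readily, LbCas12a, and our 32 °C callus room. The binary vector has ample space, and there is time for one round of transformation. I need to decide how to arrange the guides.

Getting enough plants back would be most people's worry, but this cultivar takes care of that. What gives me pause is that several designs all supply the same ingredients, so they look interchangeable. Systems with identical working parts can perform very differently according to their arrangement, and a long run needn't let the weaker ones catch up.

I could easily assume that Cas12a will process any array, and that weeks in culture will finish the editing. In rice, however, the gap between designs can survive into regenerated plants. I might spend my only round making partial mutants, whose heading dates would not answer our question.

In particular, a strong dedicated promoter may not rescue a compact array flanked by just two ribozymes. The arrangement that gets close to complete biallelic editing has both a separate Pol II cassette and ribozymes around every crRNA. The explanation is unknown, and experience elsewhere is mixed.

I'll assemble five hammerhead-crRNA-HDV units in tandem behind maize ubiquitin, and drive the nuclease separately. To check that this works for us, I'll sequence all five sites in at least 30 independent lines, calling each wild type, monoallelic, biallelic or chimeric. Only plants biallelic throughout will count as knockouts.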